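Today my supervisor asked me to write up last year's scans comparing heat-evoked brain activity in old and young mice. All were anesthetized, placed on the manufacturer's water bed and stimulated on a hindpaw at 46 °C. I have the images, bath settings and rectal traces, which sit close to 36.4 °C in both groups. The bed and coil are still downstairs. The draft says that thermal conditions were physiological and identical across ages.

I can only defend that sentence for the core. With all the warming delivered from below, a little skin carries the whole heat deficit. An ordinary bed can leave the back at about 35 °C and the underside at 44–47 °C, which rivals our test stimulus. Size and metabolism change with age, so matching rectal traces need not mean matching belly temperatures.

My first job is to rebuild the setup with the logged bath settings and mice of both ages. After checking the optical probes against a reference in the field, I'll wait for a stable core and record the interface above the tubing, under the trunk and at the front. I'll list these individually alongside back, scalp, air and stimulated paw temperatures.

If I can't get scanner time, I'll write that skin temperature was unmeasured and that limited evidence from comparable beds suggests ventral hot spots of 40–47 °C, with conventional designs near the top. I'll name diffuse noxious inhibitory control as a possible, unproven confound.

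For future scans, any contact above about 39 °C means switching to a chamber warmed to roughly core temperature.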